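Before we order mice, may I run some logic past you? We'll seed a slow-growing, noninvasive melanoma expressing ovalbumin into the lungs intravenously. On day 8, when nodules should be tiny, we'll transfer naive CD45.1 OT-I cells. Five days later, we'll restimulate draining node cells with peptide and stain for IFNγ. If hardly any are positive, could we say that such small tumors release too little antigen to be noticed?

You would be using the end product of a sequence to judge its first step. An absent product looks the same whether the process never started or stalled halfway. Here recognition is the start and IFNγ is the product, so you could report ignorance in cells that had seen plenty of antigen.

That can happen with melanoma in the lung. Small, stable nodules supply enough antigen to activate naive CD8 cells in tumor-free nodes, yet few become IFNγ producers. Transfers one day after seeding do much better, but probably owing to the injection, so that contrast wouldn't prove an antigen shortage either. Other groups report mixed results, which makes a direct check necessary.

Harvest parallel mice 24 hours after transfer and compare CD69 with unchallenged recipients. Label the donor cells with a division dye, and include a day 1 positive control. Ignorance is supported only if CD69 stays at baseline. If it rises and the cells divide without making IFNγ, stain for IL-4, IL-5, IL-9, IL-10 and IL-17 to exclude another fate before calling it incomplete differentiation.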